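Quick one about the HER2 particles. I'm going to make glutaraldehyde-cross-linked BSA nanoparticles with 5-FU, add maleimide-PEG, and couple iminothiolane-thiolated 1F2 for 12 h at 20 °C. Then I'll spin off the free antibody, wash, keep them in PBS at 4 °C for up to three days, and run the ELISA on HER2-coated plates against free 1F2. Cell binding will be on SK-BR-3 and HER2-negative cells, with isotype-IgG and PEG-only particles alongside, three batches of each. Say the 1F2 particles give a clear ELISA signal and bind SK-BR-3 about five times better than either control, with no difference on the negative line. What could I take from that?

The inference depends on whether binding comes from functional antibody on the particles. Glutaraldehyde-cross-linked albumin can be sticky, and adding any IgG changes its surface. To explain this result, however, that stickiness would have to be five times greater with 1F2 than with isotype IgG, and appear only on the HER2-positive cells. With comparable particle doses and antibody loading, that is unlikely.

Free 1F2 is another possible source of signal, since an anti-mouse detection reagent would recognise it whether or not it was attached. Pelleting and washing should leave little behind, though, and thiol-maleimide links should largely survive three days in cold PBS without competing thiols. Traces could contribute to a sensitive ELISA, which testing the final storage supernatant would reveal. They would not produce increased cell binding measured through a particle label, and would tend to compete with it instead.

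Thiolation and 12 hours of coupling might also inactivate some antibody. That would weaken binding rather than create specificity, so a clear positive result shows that enough activity survived.

The reasonable conclusion is that 1F2 retains HER2 recognition after coupling and gives the particles selective binding to HER2-positive cells, about fivefold over controls under these conditions. The ELISA comparison does not give a percentage of activity retained, because multivalent particles and free antibody bind and are detected differently. Internalisation, 5-FU delivery and improved killing remain separate questions, and this result is a sound basis for testing them.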